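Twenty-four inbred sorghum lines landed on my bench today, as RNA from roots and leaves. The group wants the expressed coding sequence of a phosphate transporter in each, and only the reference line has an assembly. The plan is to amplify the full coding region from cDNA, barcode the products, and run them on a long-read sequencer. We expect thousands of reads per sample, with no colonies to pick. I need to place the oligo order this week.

The usual design takes one UTR primer pair and reports the largest read cluster, but the sequencer can only count what PCR gives it. An inbred line may have duplicated first exons spliced to shared downstream exons. If their 5′ UTRs differ, one transcript can amplify far better, so the largest cluster may reflect my primer choice. Depth and replicates would just measure that bias precisely. Here is what I need to do.

First, I will search the reference for extra exon copies, including many kilobases upstream. Copies that match there may differ in our lines.

Second, I will order two non-overlapping 5′ UTR forward primers, one close to the start codon and one farther upstream. Each goes into its own reaction with a common 3′ UTR primer, for all twenty-four lines, however good the first band looks. This matters most.

Third, I will barcode each combination of line, tissue and primer separately, since copies can differ in expression, and retain all product sizes.

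Fourth, I will count each reaction alone. Seeing a form at amplicon frequency f with 95% probability takes ln(0.05)/ln(1−f) reads, or 29 at 10%, so depth should be ample.

Fifth, I will cluster on UTR and coding sequence together. A rare variant with its own UTR suggests another copy, and I will check the other primer's reads before calling it an error.

Sixth, I will accept a single sequence where both primers support it and no alternative recurs beyond splice variants. Elsewhere I will sequence the genomic locus and upstream region, assign transcripts to copies or alleles, and report all confirmed forms.

Predominance would need 5′ RACE from a shared exon, and suspected loss of function would need complementation. Copy-specific genomic PCR will show which lines carry each copy, with absences confirmed by sequencing. I do not know how often primers reverse a majority, and two that agree can still miss a divergent copy.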